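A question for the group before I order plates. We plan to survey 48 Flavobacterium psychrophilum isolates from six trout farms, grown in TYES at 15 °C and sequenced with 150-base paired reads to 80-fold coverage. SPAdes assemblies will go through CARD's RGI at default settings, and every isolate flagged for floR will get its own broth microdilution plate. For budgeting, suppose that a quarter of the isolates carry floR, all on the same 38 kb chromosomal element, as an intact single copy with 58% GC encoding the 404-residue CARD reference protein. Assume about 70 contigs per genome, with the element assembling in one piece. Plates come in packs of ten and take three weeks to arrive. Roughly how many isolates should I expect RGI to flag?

A quarter of 48 is twelve carriers, so the question is whether anything between the reads and the report would lose them or add others. Assembly could split or drop a gene whose composition differs from its host's, but you have 80-fold coverage and are assuming the element comes out in one piece. The other contig breaks then do not matter. Growth in TYES at 15 °C could affect the resistance you later measure, but RGI looks only at sequence.

Could the default cutoffs be too strict? RGI reports Perfect and Strict hits, which can exclude divergent genes from organisms poorly represented in CARD. Your gene encodes the reference protein itself, though, so a full-length prediction should be a Perfect hit, and a slightly misplaced start would probably still pass as Strict. Unrelated native transporters are unlikely to score well enough to be labelled floR.

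That leaves gene calling. RGI predicts proteins with Prodigal before searching, and a 58% GC gene is unusual in a species whose genome is typically about 32% GC. A model trained on the host could score it poorly, and since all carriers share one element, a miss could affect them together. On the other hand, an intact reading frame of about 1.2 kb is a strong candidate, and gene callers routinely recover acquired genes of atypical composition. This is a risk worth a few minutes of checking, but it does not justify forecasting a lower count.

Expect about twelve flagged isolates, and order two packs now, which leaves eight plates spare. I am fairly confident of that number, given your assumed prevalence. When the assemblies are ready, run tblastn with the FloR protein directly against the contigs, which would catch any carrier the gene caller skipped.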